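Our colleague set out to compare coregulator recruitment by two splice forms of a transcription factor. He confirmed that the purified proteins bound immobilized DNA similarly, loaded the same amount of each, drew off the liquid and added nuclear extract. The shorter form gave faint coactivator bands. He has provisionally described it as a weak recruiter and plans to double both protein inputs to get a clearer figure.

He should try less protein too. Coactivator capture can decline with added factor, even before the DNA is full and after free factor has been drawn off. The short form might recruit strongly at a fraction of its current load. This behavior is not established for most factors, but a dose series will test it.

I recommend complete pulldowns under fixed, final conditions, using no factor and twofold increments spanning about 0.06 to 4 µg of each form. He should detect a benchmark coactivator common to both, a second known coactivator, a shared factor epitope and a factor-independent loading control. For each form, he should adopt the least protein that nearly maximizes the benchmark above background, widening the range if an end point is best. The second coactivator should recover well there. The resulting inputs may differ several-fold.

The figure should compare those inputs on one gel across three independent pulldowns, showing absolute recovery and (signal − no-factor signal) / factor remaining after washing. Calling either form weaker also requires support from nearby doses and from cells, and implies nothing definite about affinity.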